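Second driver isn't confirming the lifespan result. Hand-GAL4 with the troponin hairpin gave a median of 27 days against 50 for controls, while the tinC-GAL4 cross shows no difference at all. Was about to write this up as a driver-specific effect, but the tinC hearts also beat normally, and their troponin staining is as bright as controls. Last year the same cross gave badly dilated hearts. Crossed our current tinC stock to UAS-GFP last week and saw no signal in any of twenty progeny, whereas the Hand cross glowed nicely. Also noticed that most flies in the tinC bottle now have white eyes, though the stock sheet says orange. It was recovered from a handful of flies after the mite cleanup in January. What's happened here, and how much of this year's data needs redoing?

Your tinC stock has almost certainly lost the driver. White eyes indicate loss of the mini-white marked insertion, which explains the absent GFP, normal troponin and healthy hearts. Probably a stray or noncarrier fly was among the January founders. The lifespan cross therefore never tested the knockdown and isn't evidence of a driver-specific effect.

1. Get a fresh stock from a pre-January backup or the original source. Failing that, cross remaining orange-eyed males individually to UAS-GFP and rebuild from one giving cardiac signal, since eye color alone could come from a contaminant.
2. Verify the replacement with UAS-GFP, then confirm that the hairpin again reduces troponin and dilates the heart.
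3. Treat every tinC cross set up since the cleanup as suspect, including lines built from that stock. Repeat whatever you plan to publish unless those particular flies had independent evidence of GAL4 activity. Even positive results may be diluted by noncarriers, and saved flies can be checked by PCR for GAL4.
4. Keep the pre-January work and the Hand results, though the Hand lifespan effect still awaits confirmation. Unlike tinC, Hand also drives in the wing hearts, so check those flies for blistered or torn wings, which may trap them in food and exaggerate the deficit. If you find damage, repeat that lifespan with both wings clipped from all knockdown and control flies on the day of eclosion.

Restart the lifespan first, with concurrent controls, because it takes longest. Check the other stocks recovered in January too, and tell anyone who received this one.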